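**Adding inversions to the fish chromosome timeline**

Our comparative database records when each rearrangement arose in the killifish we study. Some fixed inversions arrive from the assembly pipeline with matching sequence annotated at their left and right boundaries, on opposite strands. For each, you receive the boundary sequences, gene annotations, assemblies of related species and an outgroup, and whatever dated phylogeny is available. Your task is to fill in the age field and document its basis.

Most people first convert divergence between the boundary copies into years. That works when repair of staggered breaks made the copies during inversion. However, a break between older tandem duplicates leaves the same layout and can give a much inflated age. Neither parsimony nor a single-copy outgroup excludes this, since duplication may have followed the outgroup's split.

1. **Establish the species bracket.** Mark carriers on the dated tree, and record their common ancestor and their split from the nearest noncarriers. This matters most because it is independent of the copies' history. Note that ancestral polymorphism can make an inversion older than the bracket.
2. **Align the boundaries with each other and with uninverted sequence.** Include noncoding DNA. Staggered breaks copy arbitrary segments, often leaving shared spacer and truncated or decayed genes. Two complete genes suggest prior duplication.
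3. **Build a gene tree.** Include nearby family members and outgroup genes to place the duplication. Adjacent copies in a close uninverted fish strongly indicate that it came first.
4. **Calculate T = K/(2r).** K is corrected divergence per site, taken from noncoding DNA for segments or synonymous sites for intact genes. Use a per-lineage neutral rate r appropriate to these fish. Exclude flanking transposons, which have separate histories.
5. **Compare T and its uncertainty with the bracket.** Enter T only if it fits and the structure indicates staggered breaks. Otherwise enter the bracket, listing a clearly older duplication as its own event. Apply no correction factor, because the evidence is too sparse to supply one.
6. **Enter a bound if you have neither bracket nor structural evidence.** Write "no older than approximately T; the copies may predate the inversion." Add that gene conversion can keep old copies alike and would void this bound if it continued after inversion.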